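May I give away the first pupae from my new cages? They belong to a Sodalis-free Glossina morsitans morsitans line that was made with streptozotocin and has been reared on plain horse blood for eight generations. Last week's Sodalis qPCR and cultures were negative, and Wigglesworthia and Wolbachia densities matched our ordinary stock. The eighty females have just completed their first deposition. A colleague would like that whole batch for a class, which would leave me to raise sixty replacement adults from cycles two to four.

Yes, you can give them away. Relying on later cycles is dangerous when the mothers themselves are drinking streptozotocin at 2.5–20 µg/ml, because their ovaries atrophy after the first cycle even with normal Wigglesworthia. Your line has bred for eight generations on plain blood. These females have never received the drug, so ordinary colony planning applies.

For each remaining cycle, multiply the number of females you expect to be alive by your usual pupae per female and your usual emergence fraction. Add the three results. Eighty females over three cycles have a ceiling of 240 offspring, so you need only a quarter of the maximum, which a healthy colony should comfortably supply.

Keep feeding on the normal schedule, expect a larva from each productive female roughly every nine or ten days, and log the pupae as usual. Continue your Sodalis checks every two weeks, with ordinary stock as the positive control. There is no need for a dose pilot or ovary dissections before handing over the batch.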